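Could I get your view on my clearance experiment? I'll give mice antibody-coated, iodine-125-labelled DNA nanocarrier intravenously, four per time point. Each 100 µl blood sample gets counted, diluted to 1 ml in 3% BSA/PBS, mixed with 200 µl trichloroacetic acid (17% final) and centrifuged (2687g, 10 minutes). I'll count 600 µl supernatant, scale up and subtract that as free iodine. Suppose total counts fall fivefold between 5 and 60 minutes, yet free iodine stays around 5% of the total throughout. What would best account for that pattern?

My first question is whether an assay developed for iodinated proteins suits a DNA carrier. It relies on the labelled material being insoluble in acid, with enough bulk protein to form a pellet, while iodide stays dissolved. Antibodies and large DNA both precipitate in 17% trichloroacetic acid, and the blood and BSA supply plenty of bulk. Poor precipitation or pelleting would also inflate the supernatant counts, so a reading of only 5% leaves little room for that problem. Doubling the 600 µl count to cover the 1.2 ml is reasonable.

I also wonder whether breakdown could be hidden. Iodide leaves blood quickly, and an antibody released from its carrier would still precipitate, so 5% does not prove that everything remains intact. But released IgG generally circulates for days, making it a poor explanation for losing 80% of the counts within an hour. Wholesale deiodination in blood is unlikely that quickly and should raise the soluble fraction. Degradation after tissue uptake remains possible, but follows the clearance being measured.

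I would attribute the pattern to rapid removal of labelled carrier from blood into tissues, probably mainly liver and spleen, plus any accessible target of the antibody. The steady 5% probably reflects a small background of acid-soluble label or incomplete pelleting. Subtracting it multiplies every point by about 0.95, so the fivefold fall stands, and organ counts would show where the carrier went.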